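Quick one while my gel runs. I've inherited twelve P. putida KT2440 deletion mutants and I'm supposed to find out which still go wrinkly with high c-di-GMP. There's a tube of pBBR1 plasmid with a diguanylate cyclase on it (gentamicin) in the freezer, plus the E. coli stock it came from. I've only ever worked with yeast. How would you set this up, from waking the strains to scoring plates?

I'd mate the plasmid and its empty vector into all twelve mutants plus wild type, then spot them on Congo red agar. Allow two weeks. Electroporation may rearrange pBBR1 carrying the cyclase rup4959, giving falsely smooth colonies. For other cyclases, mating is just a cheap precaution.

1. Streak Pseudomonas on LB at 30°C and E. coli on LB with 10 µg/mL gentamicin at 37°C. Both grow overnight. Check that your mutants are gentamicin sensitive.
2. Check which cyclase you have and whether its promoter needs an inducer. Borrow an empty vector donor and a pRK600 helper (30 µg/mL chloramphenicol).
3. Mix 0.75 mL each of recipient, donor and helper overnight cultures, pellet, rinse and resuspend in 50 µL LB.
4. Incubate on a 0.45 µm filter on LB agar overnight at 30°C.
5. Resuspend in 10 mL M9 buffer and plate dilutions on LB with 50 µg/mL gentamicin, plus 100 µg/mL nitrofurantoin to kill E. coli.
6. Streak 50 colonies each to check uniformity at 48 hours, then grow and freeze three per morphology.
7. Spot 5 µL at OD600 0.5 on well dried plates containing 1% tryptone, 1% agar, 40 µg/mL Congo red, 20 µg/mL Coomassie blue and gentamicin. Include both wild-type controls on every plate.
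8. Incubate at 25°C and photograph daily for five days, scoring wrinkling and redness separately.

If mating fails, wash 2 mL of overnight culture three times in room temperature 300 mM sucrose, resuspend in 100 µL and electroporate with 50 to 100 ng fresh miniprep (2 mm cuvette, 2.5 kV, 25 µF, 200 Ω). Recover in 1 mL LB for two hours at 30°C, select, and check several clones' plasmids by digestion.

Keep passaging minimal, because smooth suppressors take over quickly, and repeat the mating for any smooth mutant before believing it.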